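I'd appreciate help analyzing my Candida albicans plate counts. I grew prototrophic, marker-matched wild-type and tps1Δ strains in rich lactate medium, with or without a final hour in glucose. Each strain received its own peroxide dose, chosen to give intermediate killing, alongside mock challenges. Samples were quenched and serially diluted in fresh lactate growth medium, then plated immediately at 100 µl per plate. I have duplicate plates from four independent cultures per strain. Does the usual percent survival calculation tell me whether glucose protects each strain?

Yes, it does. That calculation becomes unreliable when fragile cells pass through a buffer such as PBS, which can kill tps1Δ cells, apparently by hypoosmotic shock. If the loss varies with treatment, the mock count cannot cancel it. Your cells went into the medium they grew in and straight onto plates, so they never met that change. You can analyze the counts you have.

1. Choose a countable dilution for each sample, usually one giving about 30 to 300 colonies. Average the duplicate plates, since they represent the same culture.
2. Calculate colony-forming units per ml by multiplying the mean count by the total dilution factor and dividing by 0.1 ml.
3. Divide each challenged value by its own mock value and multiply by 100. Pair glucose samples with glucose mocks, so that growth during pretreatment is not counted as protection.
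4. For each culture, divide percent survival with glucose by percent survival without it. A ratio above one indicates protection, and a ratio below one indicates sensitization.
5. Take the logarithms of the four ratios for each strain. Calculate their mean and a 95% confidence interval using the t distribution with three degrees of freedom, then convert back to fold changes.
6. Plot the individual ratios with each interval, and state the peroxide dose and diluent in the legend. Avoid comparing raw survival between strains, because their doses differ.
7. Interpret each strain at its own dose. An interval wholly above one supports protection. If the wild type is protected and the mutant's interval excludes any meaningful benefit, that supports a role for trehalose synthesis under these conditions. Clear protection in the mutant means that at least some of the response occurs without Tps1. A wide interval spanning one leaves the question open.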